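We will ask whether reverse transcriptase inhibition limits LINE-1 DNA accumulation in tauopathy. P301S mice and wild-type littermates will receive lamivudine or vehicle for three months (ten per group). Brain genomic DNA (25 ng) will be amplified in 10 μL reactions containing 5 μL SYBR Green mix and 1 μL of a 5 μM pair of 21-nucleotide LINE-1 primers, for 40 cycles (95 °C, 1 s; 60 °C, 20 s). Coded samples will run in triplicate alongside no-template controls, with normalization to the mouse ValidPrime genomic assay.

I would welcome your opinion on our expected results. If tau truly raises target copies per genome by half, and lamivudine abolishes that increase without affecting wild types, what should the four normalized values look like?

SYBR Green fluoresces on binding double-stranded DNA, and the threshold cycle reflects how much template was present initially. Normalizing LINE-1 to the single-copy ValidPrime locus corrects for DNA input and gives relative copies per genome.

Because the dye is indifferent to sequence, primer dimers or off-target products could contribute, but they would have to rival the intended product when it crosses threshold. Here, 25 ng represents roughly 4,000 diploid genomes, each with thousands of LINE-1 targets or more. Those millions of templates should cross threshold at roughly cycle 10 to 15. Dimers from primers at an ordinary 0.5 μM typically emerge beyond cycle 30 and would show in the no-template controls, while low-copy off-target sites start thousands of times behind. Neither should materially affect the estimate.

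With vehicle-treated wild types as the calibrator, the expected values are as follows.

| Group | Relative copies | ΔΔCt |
|---|---|---|
| Wild type, vehicle | 1.0 | 0 |
| Wild type, lamivudine | 1.0 | 0 |
| P301S, vehicle | 1.5 | About −0.58 |
| P301S, lamivudine | 1.0 | 0 |

The cycle shift assumes near-perfect doubling, and individual mice will scatter around these means. Treated P301S mice should sit at baseline because lamivudine blocks new reverse transcription while leaving inherited copies intact. Average the triplicates for each mouse and test the genotype-by-treatment interaction on ΔCt values, since your prediction is that lamivudine lowers copy number only in P301S animals.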